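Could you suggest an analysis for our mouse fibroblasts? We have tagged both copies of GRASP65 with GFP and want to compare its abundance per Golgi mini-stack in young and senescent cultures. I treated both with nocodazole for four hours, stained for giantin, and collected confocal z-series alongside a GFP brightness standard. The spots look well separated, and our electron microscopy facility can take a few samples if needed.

The standard analysis averages molecules per spot, which silently counts any two joined stacks as one. In endothelial cells, roughly half the spots appear to be such pairs, making that average about 1.5 times too high. If your cultures pair differently, you could mistake this for altered GRASP65 abundance.

Reports from other labs are mixed, and fibroblasts may differ, so use that facility to look for pairs and measure single-stack length, l, in both cultures. The endothelial figure of 0.6 μm is only a first guess.

Next, deconvolve and outline objects on giantin, leaving touching pairs intact. Record each long axis, L, and convert background-subtracted GFP intensity to molecules. Give each object n = max(1, round(L/l)) stacks, inspecting any that are bent or score above two. For every cell, divide the summed molecules by the summed n, and compare cultures using those values.

Give each culture's dimer fraction too. Your estimate should agree with one from monomers alone. If pairs are not about doubly bright, revisit the classification and present the classes separately.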